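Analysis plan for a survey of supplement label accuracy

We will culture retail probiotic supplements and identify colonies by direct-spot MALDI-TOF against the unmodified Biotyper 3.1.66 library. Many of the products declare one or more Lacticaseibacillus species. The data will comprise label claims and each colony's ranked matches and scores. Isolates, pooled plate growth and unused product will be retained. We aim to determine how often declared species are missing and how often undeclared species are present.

All isolates matching L. zeae at 1.700–1.999 will be tested first for L. rhamnosus, their most likely identity under these conditions. Accepting the reported name could create two false labeling errors, one undeclared species and one missing species. Reassigning them to the closely related L. casei would assume that L. rhamnosus, with thirteen reference spectra to one, always finds its own entries. It does not.

Before PCR, we will review rankings and respot weak isolates with 70% formic acid. High, nearly equal scores for L. casei and L. zeae will count as tentative evidence of L. casei. Calls of L. casei will also be checked, since these can be L. rhamnosus even just over 2.0.

The PCR will use primers established to exclude L. zeae and L. casei. These two species and L. paracasei will be the negative controls, and L. rhamnosus the positive. Negative isolates with amplifiable DNA will advance to L. casei and L. paracasei assays, followed if necessary by housekeeping gene or genome sequencing. Positives will be renamed only after independent confirmation. We will accept 16S as support for L. rhamnosus, but not for distinguishing L. casei from L. zeae.

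Confirmed identities will then be compared with labels. Products declaring L. casei but yielding L. paracasei will be tabulated separately, as this is common.

To detect a species forming fraction p of colonies with 95% probability, we need ln(0.05)/ln(1−p) random picks. We will take 29 per product, covering p = 0.10. Any apparent absence will prompt PCR of both pooled growth and product, with product-only positives interpreted as possibly scarce or nonculturable cells.

Because the testing order derives from one laboratory's experience, we will report how often it proves right. We will summarize by product, as colonies may share a strain, and will not extrapolate to other libraries or full extraction.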